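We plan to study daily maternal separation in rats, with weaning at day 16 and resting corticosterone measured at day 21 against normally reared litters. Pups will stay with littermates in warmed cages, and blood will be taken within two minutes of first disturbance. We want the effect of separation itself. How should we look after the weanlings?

Sampling stress is the usual fear, but two minutes is quick enough to precede most of that surge.

The open issue is that you must replace a complete natural food. Whatever the substitute lacks can shape the response you attribute to treatment. Cultured retinal cells illustrate this dependence: red light raises their nitric oxide signal when pyruvate is supplied, but does nothing detectable without fuel.

Your weaning food is their buffer, and a poor one might exaggerate separation stress. In mice weaned at day 14, low-protein, vitamin-free recovery gel alone lowers weight and raises corticosterone, plausibly through malnutrition, while moistened chow leaves both near normal. For rats weaned later, this is only a suspicion.

Provide moistened complete chow, weigh daily, and include unseparated pups weaned early onto it. Pilot several litters per group, plotting corticosterone against weight within each sex. A rise confined to light pups would suggest a nutritional contribution. Size the experiment from that pilot, never from discounted gel results.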